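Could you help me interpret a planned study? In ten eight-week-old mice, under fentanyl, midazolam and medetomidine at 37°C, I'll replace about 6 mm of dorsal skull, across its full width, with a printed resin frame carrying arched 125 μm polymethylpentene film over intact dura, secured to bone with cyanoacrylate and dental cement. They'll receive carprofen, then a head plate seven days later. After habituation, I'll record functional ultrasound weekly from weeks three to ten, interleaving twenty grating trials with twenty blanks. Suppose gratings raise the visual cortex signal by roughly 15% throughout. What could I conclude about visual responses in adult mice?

The main biological concern is that such a large implant could leave the cortex chronically inflamed. Drilling can heat and bruise tissue, printed resin can leach monomer, cyanoacrylate is an irritant, and dental cement can warm as it cures. Here, however, the frame and adhesives sit on bone, the dura stays intact, and the material over the cortex is chemically inert polymethylpentene, arched to limit compression. With properly cured resin, a transient reaction concentrated at the margins is much likelier than inflammation severe enough to distort visual responses from weeks three to ten.

The drugs also have side effects: medetomidine constricts vessels, fentanyl and midazolam depress breathing, and carprofen inhibits prostaglandin synthesis involved in neurovascular coupling. All should have cleared well before recording. The film slightly attenuates ultrasound, but does so equally for gratings and blanks.

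Head fixation can provoke movement and arousal, which alter Doppler signals. Habituation and interleaved blanks leave mainly stimulus-locked movement as a concern, and that would tend to produce abrupt, widespread changes instead of a delayed rise localised to visual areas.

The result would therefore support the conclusion that gratings evoke a robust, repeatable haemodynamic response in adult mouse visual cortex, measurable through this window from three to ten weeks after surgery. The 15% describes power Doppler signal, which approximately tracks blood volume, so it is indirect evidence of neural activation and does not mean a 15% increase in firing.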